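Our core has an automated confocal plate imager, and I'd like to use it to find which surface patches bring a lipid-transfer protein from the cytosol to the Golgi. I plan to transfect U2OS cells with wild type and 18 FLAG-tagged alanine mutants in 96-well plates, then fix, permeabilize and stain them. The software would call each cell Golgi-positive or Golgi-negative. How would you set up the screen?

The usual screen counts stained cells with a visible Golgi signal, but a mutant can lose most of its targeting and still pass that test. This is known for a GBF1 truncation in Triton-permeabilized HeLa cells. Processing can also remove real targeting, which would give you false hits. Results vary between labs, so check your own system against a live measurement.

1. Replace FLAG with a green fluorescent tag, and express all constructs at similar, near-endogenous levels. Give each plate wild-type wells and wells of free fluorescent protein, which show how much cytosol overlaps the Golgi.
2. Add 1 µM BODIPY TR ceramide complexed with BSA for 30 minutes at 37°C. Wash and chase for 30 minutes, staggering plates to match their timing.
3. Image the living cells at 37°C. The exposure must register dim cytosol without saturating the Golgi.
4. Build Golgi masks from the ceramide channel, starting at the image mean plus five standard deviations. Outline cells using the protein channel's mean. Inspect the masks, then apply one rule to all wells.
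5. Subtract background and replace the yes-or-no call with 100 × summed Golgi fluorescence / summed whole-cell fluorescence. Measure 20–30 cells per construct across independent transfections.
6. Compare each mutant with wild type, which may itself score only about 10%. A score near baseline does not exclude some binding.

If you need fixed plates for throughput, measure wild type, the mutants and the free tag live, after fixation and after permeabilization. Use identical settings and a Golgi marker that survives processing. Fixed plates will serve for constructs whose share stays steady and whose antibody signal agrees. Any claim about function needs its own assay with the endogenous protein inactivated.

With only 18 mutants, run the whole screen live and rank the patches by the Golgi share lost.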